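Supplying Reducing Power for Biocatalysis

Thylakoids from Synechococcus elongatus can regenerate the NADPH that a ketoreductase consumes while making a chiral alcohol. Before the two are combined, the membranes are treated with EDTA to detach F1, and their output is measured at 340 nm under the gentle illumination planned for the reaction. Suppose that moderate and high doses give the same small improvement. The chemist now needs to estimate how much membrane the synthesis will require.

A low-light rate from EDTA-treated cyanobacterial membranes reflects two opposing changes. Loss of F1 speeds electron flow by releasing protons, while loss of phycobilisomes slows it by reducing photon capture. A flat response can therefore conceal considerable capacity, and sizing the reaction from it wastes membrane.

Recover that capacity by stripping fully and then replacing the antennae. Use 10 mM EDTA, followed by two washes in buffer containing 10 mM MgCl₂ in its place. For each milliliter at 5 µg chlorophyll, supply purified phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. Allow 20 minutes of binding in darkness at room temperature, then collect the membranes by centrifugation. Titrate the phycobilisomes upward until output is steady, and reconstitute an unstripped control in parallel.

Plan around a possible doubling, compared with roughly a third more from EDTA alone. Those expectations rest on Synechocystis at a single intensity and may not transfer exactly. Before fixing the membrane loading, confirm that your preparation approaches the control supplemented with 2 mM ADP and 5 µM FCCP.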